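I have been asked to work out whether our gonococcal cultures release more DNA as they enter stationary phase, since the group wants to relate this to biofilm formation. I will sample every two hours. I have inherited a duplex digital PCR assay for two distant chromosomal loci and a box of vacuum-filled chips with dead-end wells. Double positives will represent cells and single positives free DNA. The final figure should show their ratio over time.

I need the free DNA to come from the culture itself. If I stir gonococci into master mix, some may lyse, lowering my cell count while creating the very signal I am studying. Hurrying would merely shorten that contact. I will therefore part-fill the wells with cells in Graver-Wade medium, follow with concentrated PCR mix, and finish with oil. Any cell the reagents break will already be confined with both its loci. Each time point also gets a supernatant control, because extra single positives in the whole suspension would suggest my handling is releasing DNA.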